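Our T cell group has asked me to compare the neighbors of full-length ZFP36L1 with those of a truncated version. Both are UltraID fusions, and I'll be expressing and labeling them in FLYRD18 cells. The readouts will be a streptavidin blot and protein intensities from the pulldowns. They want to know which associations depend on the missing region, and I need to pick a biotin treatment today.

This bait makes me think of expanded primary human T cells, where the brief pulse gives no clear labeling and I'd start at 500 µM for 16 hours. But my samples are FLYRD18, and the standard pulse works there, including with ZFP36L1. Going overnight would give up time resolution for no reason. I'll check that both fusions are expressed, include the usual UltraID-GFP and no-added-biotin dishes, and label with 50 µM biotin for 10 minutes.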